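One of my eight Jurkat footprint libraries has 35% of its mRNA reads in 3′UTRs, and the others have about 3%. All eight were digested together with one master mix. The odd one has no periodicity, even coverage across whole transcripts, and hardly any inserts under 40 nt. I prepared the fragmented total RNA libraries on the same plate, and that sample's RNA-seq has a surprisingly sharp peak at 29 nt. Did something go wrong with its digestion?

The digestion was probably fine, and it looks as though that sample's footprint and RNA-seq libraries were swapped. Long inserts, even coverage and no periodicity describe fragmented total RNA, while a sharp 29 nt peak describes footprints. A failed digest wouldn't put that peak in the RNA-seq.

Run the supposed RNA-seq library through your footprint pipeline. If it shows triplet periodicity, about 3% of reads in 3′UTRs and coverage that drops after the stop codon, you have found your missing footprints. Then trace where the exchange happened:

1. The two indexes may be reversed in the sample sheet. Compare it with your bench record, and if they disagree, correct it and demultiplex again.
2. The RNAs or index primers may have gone into each other's wells. Check the plate map and any library traces from before pooling. A larger product in the footprint well means that the material itself was exchanged.

If both libraries look clean under their corrected identities, relabel them, document the change and keep the sample. Check that each clusters with the right assay and treatment group, in case neighbouring wells were involved too.

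You only need to remake them from saved lysate or RNA if either looks like a mixture or you can't establish its identity. Next time, put the two library types on separate plates with distinct index sets.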